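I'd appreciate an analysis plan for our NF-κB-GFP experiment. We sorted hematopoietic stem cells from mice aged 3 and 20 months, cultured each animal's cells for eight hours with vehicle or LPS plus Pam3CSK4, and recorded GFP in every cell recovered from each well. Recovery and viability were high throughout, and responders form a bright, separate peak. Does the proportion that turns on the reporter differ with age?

The natural first step is to compare GFP+ percentages, and that is right for your experiment.

Such percentages can mislead when used to infer basal signaling in marrow, where weak activity may go unseen and activated old stem cells may differentiate out of the gate before harvest. You fixed the population by sorting before stimulation and then counted the whole well. A responder remains in your count even if its surface markers change, and its signal is easy to detect.

1. Gate live single cells, and place the GFP boundary between the peaks, using the same rule for both ages.
2. For each mouse, subtract the vehicle percentage from the stimulated percentage. Average any replicate wells first, since the animal is the independent unit.
3. Plot those differences by age, with the paired raw values alongside.
4. Compare ages with Welch's t-test if the distributions are reasonably behaved, and give the difference with its confidence interval.

Report the result as the proportion of sorted stem cells that induce the reporter under this stimulus.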